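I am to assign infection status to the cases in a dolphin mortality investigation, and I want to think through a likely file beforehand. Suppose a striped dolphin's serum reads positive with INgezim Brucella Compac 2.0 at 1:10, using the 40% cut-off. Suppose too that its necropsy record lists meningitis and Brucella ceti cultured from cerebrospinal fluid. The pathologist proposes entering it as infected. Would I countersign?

My first question is what the diagnosis rests on. A positive at 1:10 would give me pause if it stood alone. At that dilution, this kit flags something like one in fifteen zoo dolphins thought to have no brucellosis, rising to one in four at 1:5. That is why I would choose 1:20 when screening a dolphin of unknown status.

This file, though, includes an isolate. Growing B. ceti from the cerebrospinal fluid establishes infection independently of anything that happens in an ELISA well. The antibody result agrees with the culture, and the meningitis fits both.

Would repeating the serum at 1:20 alter the entry? It would not, because even a negative reading could not undo the isolation. There is no reason to delay the case or use up serum for that purpose, and the pathologist's ordinary reading of the evidence is correct.

I would countersign the dolphin as infected, cite the culture as confirmation, and list the serology at the dilution used.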